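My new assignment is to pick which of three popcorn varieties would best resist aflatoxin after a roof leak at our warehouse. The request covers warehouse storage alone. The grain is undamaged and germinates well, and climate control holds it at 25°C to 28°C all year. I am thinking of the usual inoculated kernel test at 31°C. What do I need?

Would heat change my answer? Resistance seen at 31°C can vanish at 35°C, at least in one maize accession with one isolate, so grain facing hot conditions would need both temperatures. Ours never passes 28°C, and even that accession holds up at 25°C and 31°C. The usual test is enough.

I need intact living kernels at 25% moisture, a susceptible check, and about 350,000 spores per gram of a local toxigenic isolate. I will run three 10 g flasks per entry for five days at 31°C, confirm that the check's toxin is high, and pick the variety with the least.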